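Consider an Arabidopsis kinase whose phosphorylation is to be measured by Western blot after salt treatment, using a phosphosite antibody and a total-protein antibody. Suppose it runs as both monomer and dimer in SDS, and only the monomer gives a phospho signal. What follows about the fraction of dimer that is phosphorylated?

Signal scales as protein amount × fraction modified × epitope accessibility. With protein present, a blank leaves either remaining factor suspect. Fly Fused's SDS-resistant dimer blots blank for pS482 through inaccessibility, though whether plant kinases do likewise is uncertain. Finding the fraction therefore requires removing the assembly. Isolate the dimer, excluding existing monomers, and try Fused's conditions: 2× SDS loading buffer, −18°C, 4 to 8 days. Blot equal intact and treated portions, confirming dimer and monomer respectively. A higher phospho-to-total ratio afterwards indicates masking. Use the released monomers' ratio.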